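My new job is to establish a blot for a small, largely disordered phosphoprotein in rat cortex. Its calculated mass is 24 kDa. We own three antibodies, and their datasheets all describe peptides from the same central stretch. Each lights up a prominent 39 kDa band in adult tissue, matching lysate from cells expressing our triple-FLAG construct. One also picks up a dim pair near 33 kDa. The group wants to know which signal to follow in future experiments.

How much evidence do I really have for 39 kDa? Three antibodies to one stretch count as one observation, since they could all recognise the same abundant bystander. The acidic tag can slow my construct more than its mass suggests, so that match is weak support too. The dim pair stays on my list, although being lower doesn't make it genuine.

First I'll order an antibody against a terminus. I'll transfect empty vector, untagged protein and the FLAG version, blot them with antibodies to the protein, and take my reference position from the untagged lane. If the cortical 39 kDa band sits well above that, I should doubt it.

Next I'll check mRNA data for the age when cortical expression peaks, because two of our antibodies may simply be missing a scarce target. I need equally loaded control and knockdown neurons from that stage, with depletion checked by RT-qPCR, probed with all four antibodies.

I'll accept a band that drops on knockdown, appears with antibodies to separate regions and agrees with the untagged reference. Anything resisting good depletion is probably nonspecific. If the pair passes, mass spectrometry of each purified band can test for a phosphorylation difference.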